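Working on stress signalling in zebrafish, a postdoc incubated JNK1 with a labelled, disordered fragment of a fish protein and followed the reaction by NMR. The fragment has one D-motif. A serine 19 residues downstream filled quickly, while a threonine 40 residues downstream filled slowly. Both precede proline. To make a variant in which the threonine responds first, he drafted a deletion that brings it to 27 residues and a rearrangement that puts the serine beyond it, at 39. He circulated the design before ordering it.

**Review.** This design will probably preserve the original order. It credits the serine's speed to proximity, although the two sites also differ in acceptor and surroundings. For JNK1 sites roughly 13 to 43 residues downstream, those sequence features usually dominate and distance contributes little. The large positional effect comes from placing a site upstream, which can slow it so much that it fails to finish.

I recommend retaining the native spacing. Put serine at the position that should respond first and threonine at the other, preserve both prolines, and give the sites similarly efficient flanks. Flanks can outweigh the serine advantage, so if exchanging acceptors alone fails, exchange them together with their flanks. If the early residue must remain threonine, try giving it the more efficient flanks and measure whether that suffices.

Assign peaks using single alanine mutants, fit p(t) = 1 − exp(−kt), and compare the rate constants.

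This guidance rests mainly on c-JUN, and findings elsewhere are mixed. For the fish protein, test a segment swap, a motif shift and an acceptor exchange separately to establish what controls order.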